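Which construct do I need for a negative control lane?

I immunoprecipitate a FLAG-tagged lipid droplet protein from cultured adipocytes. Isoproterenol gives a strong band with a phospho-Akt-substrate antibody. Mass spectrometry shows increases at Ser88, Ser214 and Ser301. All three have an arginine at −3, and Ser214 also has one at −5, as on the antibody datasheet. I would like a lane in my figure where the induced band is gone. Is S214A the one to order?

Most people would order S214A and expect an empty lane, but that mutant will probably keep the band, perhaps weakened. Akt-substrate antibodies can also bind PKA-type sites that lack the −5 arginine, so Ser88 and Ser301 are plausible contributors. Their poorer fit cannot tell you how much signal they supply.

Order the triple alanine mutant as your likely negative control, along with the three singles. Run each beside wild type, with and without isoproterenol, and divide every phospho-signal by the FLAG signal. The retained fraction is the mutant's stimulated-minus-basal value divided by the same difference for wild type. If the triple still responds, look for basic sites in the regions your mass spectrometry missed. Check also that it still reaches lipid droplets and functions there.

Should S214A keep its band, that would not mean Ser214 is unphosphorylated in the normal protein. A site-specific antibody validated against S214A can settle that. The mutant evidence behind this advice is limited and qualitative, so run the panel before planning the figure around it.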